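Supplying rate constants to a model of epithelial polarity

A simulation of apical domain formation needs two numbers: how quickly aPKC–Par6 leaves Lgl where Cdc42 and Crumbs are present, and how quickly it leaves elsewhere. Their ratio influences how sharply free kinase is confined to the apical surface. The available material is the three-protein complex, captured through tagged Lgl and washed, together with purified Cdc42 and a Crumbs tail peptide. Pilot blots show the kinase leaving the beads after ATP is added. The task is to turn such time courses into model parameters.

Both rates must be measured from the state in which the complex waits in the cell. That state probably contains ADP left by the first phosphorylation of Lgl, and the regulators appear to accelerate its slow exit. Washed complexes act largely nucleotide-free, so ATP enters directly and frees most of the kinase within a few minutes, even in the cold. Fitting those curves would inflate the basal rate, push the ratio toward one, and yield a model with almost no spatial control of release.

Begin by rebuilding the ADP-bound state. Suspend the beads in 20 mM Tris pH 7.4, 150 mM NaCl, 10 mM MgCl2 and 10 µM ADP, and equilibrate to 16 °C. Loading for 10–15 minutes without washout is a starting suggestion. Confirm that it greatly slows release by ATP alone relative to unloaded beads, and extend the loading or increase ADP if a burst survives.

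After removing a time-zero aliquot, supply 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, followed at once by 100 µM ATP. Release should now approach completion in about a quarter of an hour. In parallel, run ATP alone, each regulator with ATP, both without ATP, and an AMP-PNP control, which should not mimic ATP.

Hold everything at 16 °C and withdraw aliquots at 2.5, 5, 10 and 15 minutes. Promptly collect the beads, rinse once with Tris-buffered saline containing 0.1% Tween-20, and add loading buffer. Express kinase per bait as a fraction of its starting value, and fit F(t) = P + (1 − P)exp(−kt), with P the fraction never released. Divide the regulated initial rate, k(1 − P), by the early slope for ATP alone.

Treat this ratio as an apparent value for these conditions. ADP occupancy has only been inferred and may differ between preparations, so repeat with independent ones and simulate across the resulting range.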